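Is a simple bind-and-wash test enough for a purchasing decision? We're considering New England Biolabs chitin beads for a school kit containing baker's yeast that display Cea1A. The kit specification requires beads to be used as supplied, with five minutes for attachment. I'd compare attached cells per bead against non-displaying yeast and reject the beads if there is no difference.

**Best answer:** Most people would test the beads straight from the bottle, and here that is right. Expect a negative, because Cea1A-displaying baker's yeast don't adhere specifically to these untreated beads in short assays, although they bind well after partial chitinase digestion.

That makes untreated beads misleading when someone asks whether Cea1A can mediate adhesion at all. Your specification asks about the product as supplied, so failure is a valid answer. Run your comparison on untreated beads and base the purchase on it.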